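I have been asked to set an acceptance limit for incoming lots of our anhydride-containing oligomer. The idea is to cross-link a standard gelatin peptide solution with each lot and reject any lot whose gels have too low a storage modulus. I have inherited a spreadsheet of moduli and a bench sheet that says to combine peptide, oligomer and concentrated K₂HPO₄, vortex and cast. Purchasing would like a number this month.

First I must mix the peptide and phosphate alone, thoroughly, for 30 s or more, until no cloudiness remains. The oligomer goes in afterwards, with a 5 s vortex just before casting. Strong phosphate throws down a temporary precipitate, and the bench sheet lets the gel start forming before it has gone. That yields weak, irregular gels, so I could end up blaming a good lot for our mixing. Holding the phosphate back until last would invite the same trouble. I will base the limit on fresh gels from clear premixes.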